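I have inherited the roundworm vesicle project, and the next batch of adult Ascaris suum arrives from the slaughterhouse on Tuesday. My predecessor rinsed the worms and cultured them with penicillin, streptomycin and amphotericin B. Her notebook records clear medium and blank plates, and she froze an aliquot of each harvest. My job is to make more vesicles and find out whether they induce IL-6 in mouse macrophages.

These worms come straight from a pig's gut, and none of her three drugs reliably controls mycoplasma. It could persist through rinsing, leave her plates blank and follow the vesicles through purification. Since it stimulates TLR2, I could mistake bacterial IL-6 induction for a worm effect. An endotoxin assay would not warn me, because mycoplasma has no lipopolysaccharide.

So I need ciprofloxacin from the first wash onward. I will put 10 µg/mL in 0.9% saline with penicillin at 200 U/mL, streptomycin at 200 µg/mL and amphotericin B at 1.25 µg/mL. The worms get seven fresh baths at 37 °C, four lasting 15 minutes and three lasting an hour. Their serum-free RPMI gets half those concentrations at every daily change, through day three.

I will run mycoplasma PCR and plates on each day's collection and keep only double negatives. Her batches get labelled "mycoplasma unknown" until I have tested the frozen aliquots.

Whether ciprofloxacin alters vesicles is unsettled, so I will also compare activity against a separate flask without it, testing both for contamination.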